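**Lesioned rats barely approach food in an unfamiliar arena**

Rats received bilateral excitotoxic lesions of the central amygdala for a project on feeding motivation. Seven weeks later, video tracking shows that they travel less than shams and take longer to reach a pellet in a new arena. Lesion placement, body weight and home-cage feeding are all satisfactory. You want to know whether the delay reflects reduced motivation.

Check for seizures first. The central amygdala is mostly GABAergic, so even a nonselective lesion removes inhibition. In male mice, chronic loss of these neurons can cause epilepsy within one to two months, and unfamiliar surroundings seem to trigger attacks. That risk cannot be assumed for rats, so measure it. Tracking counts seizure arrest and postictal suppression as hesitation, and normal feeding at home excludes neither.

1. Have a blinded observer search the footage for facial twitching, nodding, forelimb clonus and falls. Look up unexplained deaths.
2. Record synchronized video and EEG from lesioned and sham rats for several days at home and, most importantly, through the transfer and feeding test.
3. Compare each pause with baseline and sham traces, looking for spikes or large discharges followed by flattening.
4. Report seizure incidence. Analyze latency with and without trials that overlap a seizure or the interval until EEG recovery.

A surviving delay could still reflect chronic epilepsy, and brief negative recordings can miss sporadic or deep events. Meanwhile, report a lesion effect with seizures as a possible cause.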